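Dear colleague,

Seeing *Streptococcus agalactiae* grow better after a few nights in defined medium, you might conclude that the cells had simply adjusted their metabolism. In fact, that medium can select mutants of a fatty acid synthesis repressor, possibly because it supplies no fatty acids. You could be admiring a different genotype.

What looks like a change within cells can be a change in which cells are present, whenever some reproduce more easily than others. This brings me to your project.

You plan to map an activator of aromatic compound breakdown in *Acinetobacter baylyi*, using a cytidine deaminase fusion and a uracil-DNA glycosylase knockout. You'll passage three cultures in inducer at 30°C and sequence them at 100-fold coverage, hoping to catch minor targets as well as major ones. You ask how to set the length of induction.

Your edited cells may be in the position of the wild-type streptococci, handicapped in their case by altered promoters. Every passage would then favour cells that have escaped editing. A sparse late map would suggest that your activator binds few sites, when the evidence had merely been diluted away. You can't just skip the growth, as one can skip adaptation, since edits need replication to become fixed.

Please find the induction time empirically, without assuming that inherited marks must accumulate. In *Pseudomonas*, they can be most abundant at roughly 24 hours and dwindle thereafter despite gentle passaging in inducer, probably because their carriers are outgrown. I only suspect this in your host. Freeze pellets at 8, 16, 24, 36 and 48 hours, follow a few strong and weak known targets by Sanger sequencing, and make your libraries from whichever time gives the most editing.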